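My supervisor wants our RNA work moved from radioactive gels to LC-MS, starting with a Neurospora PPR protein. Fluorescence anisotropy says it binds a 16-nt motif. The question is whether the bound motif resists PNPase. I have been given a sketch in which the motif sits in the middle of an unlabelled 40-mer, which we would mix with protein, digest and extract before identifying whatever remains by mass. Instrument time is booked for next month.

The usual design gives PNPase a flank to load on and looks for a stalled fragment, but a loaded enzyme may carry on through a short bound site. With 12 nt downstream, I could find no fragment even if the motif had been fully occupied. Changing the detector cannot fix that.

My first substrate will therefore finish at the motif's last nucleotide, or one beyond, with a 3′ hydroxyl. I will add an internal standard after quenching and quantify the intact parent RNA. Survival is its normalized peak area with protein and PNPase divided by that with protein alone. Since no new fragment is expected, specificity depends on a protein titration, a BSA replacement and a nonbinding RNA of matching length and composition. The last two should be degraded. A negative result sends me to a gel shift on the same oligo.

Support for this design is narrow and labs disagree, so I will also digest the 40-mer to see whether the flank matters here. For a fragment mass that marks the boundary, I will try the 40-mer separately with Dis3.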